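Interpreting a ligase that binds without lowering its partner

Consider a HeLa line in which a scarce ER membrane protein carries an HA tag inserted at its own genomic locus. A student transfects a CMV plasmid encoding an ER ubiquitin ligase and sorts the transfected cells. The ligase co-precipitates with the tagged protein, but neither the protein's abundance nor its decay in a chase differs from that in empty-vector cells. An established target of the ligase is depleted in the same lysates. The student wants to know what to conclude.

The straightforward reading holds: the ligase associates with this protein but does not detectably speed its destruction under these conditions.

Binding without loss can mislead when the substrate is itself expressed from a strong promoter such as CMV. The surplus probably overwhelms the cell's ubiquitination and extraction factors, and a weaker substrate promoter is then needed. Here, however, the substrate is made in small amounts from its own locus. CMV drives only the ligase, which is acceptable, and depletion of the established target shows that the pathway is working. There is no substrate excess to correct.

Analyze the experiment as usual. Quantify bands within the linear range, normalize to loading, and divide the signal with ligase by the signal with empty vector. For the chase, express each time point relative to its own time zero and compare the curves across independent transfections. Report the established target alongside, and limit the conclusion to the cell line and chase period examined.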